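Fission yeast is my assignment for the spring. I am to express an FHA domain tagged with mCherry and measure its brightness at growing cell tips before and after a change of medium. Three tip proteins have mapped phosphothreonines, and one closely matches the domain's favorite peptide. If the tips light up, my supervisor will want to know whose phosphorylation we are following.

The peptide match gives me a suspect, but I cannot assign the signal from it. In pneumococcus, an FHA sensor's localization depends on one substrate, and exchanging its motif with another substrate's weakens the signal without redirecting it. Residues beyond the motif help recruit the sensor there. That behavior is established for the OdhI domain in those bacteria, so in yeast I will treat the match as a clue. Concentration and accessibility affect recruitment in cells as well as affinity.

What I chiefly need is three strains, each with one candidate's phosphoacceptor threonines replaced by alanine. An anti-phosphothreonine blot must show that the other two proteins stay phosphorylated. I will then image all three strains beside wild type with the same settings.

If one site dominates, its mutant should lose most or all tip enrichment while the others change little. That tells me which site is required, whether the probe binds it directly or through a partner.

I will order primers for all three mutants now, and name the readout after whichever site the tip signal requires.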